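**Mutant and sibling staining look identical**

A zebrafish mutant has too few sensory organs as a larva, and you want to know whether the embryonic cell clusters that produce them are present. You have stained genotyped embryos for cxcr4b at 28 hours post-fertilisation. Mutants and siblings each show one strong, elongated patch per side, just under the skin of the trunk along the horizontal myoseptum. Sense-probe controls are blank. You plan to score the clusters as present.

A hasty call from paired cxcr4b patches can credit the signal to the wrong structure. That happens in the epithalamus at 28 hours, where pineal neurons mimic habenular progenitors, and scoring must wait until about 36 hours. Your patches, however, lie on the trunk, far from the pineal, exactly where the migrating posterior lateral line primordia belong. Go ahead with the embryos you have. Score each side, compare genotypes and report the primordia as present. To explain the missing sensory organs, look next at migration and neuromast deposition.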